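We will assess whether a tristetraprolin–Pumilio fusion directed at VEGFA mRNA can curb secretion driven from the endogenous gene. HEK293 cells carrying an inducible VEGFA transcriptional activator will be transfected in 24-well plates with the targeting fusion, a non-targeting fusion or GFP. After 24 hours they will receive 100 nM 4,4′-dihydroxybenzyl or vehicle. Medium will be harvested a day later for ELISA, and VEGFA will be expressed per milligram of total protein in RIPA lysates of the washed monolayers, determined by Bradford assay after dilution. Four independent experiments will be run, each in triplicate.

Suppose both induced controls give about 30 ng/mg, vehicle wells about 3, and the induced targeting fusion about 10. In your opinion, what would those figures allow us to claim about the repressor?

Let's start with the denominator and ask whether induced VEGFA could inflate it. At 30 ng/mg, the secreted VEGFA equals only 0.003% of the cellular protein, and we remove it with the medium. Even if the cells retained a hundred times that amount, the denominator would move by 0.3%. We would need a threefold shift to explain our result, so we can dismiss this.

Next we follow what touches the wells. The inducer is phenolic, and its solvent could affect cells, but all three induced groups receive both equally. Transfection reagent stresses cells, and a tristetraprolin fusion might affect transcripts indiscriminately, but the non-targeting fusion matches GFP, so neither is doing much here. Plastic and cell-surface heparan sulfate retain some VEGFA, with no obvious reason to retain more in the targeting wells. The wash removes serum protein but can also lift HEK293 cells. To fake this repression, it would have to strip about two-thirds of the cells from both controls while sparing the targeting wells, which would be conspicuous and is unlikely across four experiments.

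Then we come to RIPA, whose detergents interact with Coomassie dye and can distort a Bradford reading. We are diluting it, however, and every lysate contains the same buffer. With standards in matching diluted buffer, any remaining error should be small and shared. It might shift the absolute ng/mg values, but it would not create a threefold difference in one group. The ELISA uses medium, so it never encounters those detergents.

We can therefore claim that the fusion reduces induced secretion of endogenous VEGFA in a targeting-dependent way, by about two-thirds overall, or about 74% of the increase above baseline (20 out of 27 ng/mg). Suppression is partial, leaving roughly three times the vehicle level, and untransfected cells may supply some of that remainder. The figures do not tell us whether decay or translational inhibition is responsible, or whether other transcripts are affected.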